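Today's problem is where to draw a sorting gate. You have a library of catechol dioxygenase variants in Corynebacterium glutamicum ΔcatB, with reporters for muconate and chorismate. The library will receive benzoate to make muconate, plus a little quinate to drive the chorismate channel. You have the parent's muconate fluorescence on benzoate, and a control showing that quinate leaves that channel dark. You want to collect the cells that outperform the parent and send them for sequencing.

A gate drawn just above that parent sample could fill your tube with perfectly ordinary cells. The parent had benzoate alone, whereas the library gets quinate too, and in this background you should expect the combination to be brighter.

Why didn't the dark control warn you? It only shows that quinate produces no signal by itself. These cells cannot turn quinate into muconate, yet even 0.1 mM can amplify their response to benzoate. So the essential move is to draw your gate against a parent given exactly the library's feed.

Here is the full preparation. Titrate each precursor in the dual-reporter parent, choose unsaturated doses and watch growth, since benzoate above about 1 mM can lower both signal and density. Then read both channels in biological replicates given nothing, benzoate, quinate and both. For the muconate channel, calculate E = (F_both − F_quinate)/(F_benzoate − F_none). Independence gives one. If you are above one by more than the replicate scatter, titrate quinate downward, and repeat with only the muconate reporter to see whether the second sensor is involved.

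If you need the muconate channel to ignore quinate, delete qsuB. Its enzyme diverts quinate carbon to protocatechuate, which enters the same degradation pathway as benzoate by another branch. Without it, the enhancement disappears. Confirm that with all four feeds, and recalibrate both sensors, because the chorismate response to quinate should rise. Put parent and library in that same background, and then draw the gate.

Bear in mind that our knowledge here rests on fluorescence in rich medium, and the cause could be regulatory or metabolic. You must measure the size under your own conditions. And before you call any sorted variant a better producer, measure its muconate by HPLC or LC-MS.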